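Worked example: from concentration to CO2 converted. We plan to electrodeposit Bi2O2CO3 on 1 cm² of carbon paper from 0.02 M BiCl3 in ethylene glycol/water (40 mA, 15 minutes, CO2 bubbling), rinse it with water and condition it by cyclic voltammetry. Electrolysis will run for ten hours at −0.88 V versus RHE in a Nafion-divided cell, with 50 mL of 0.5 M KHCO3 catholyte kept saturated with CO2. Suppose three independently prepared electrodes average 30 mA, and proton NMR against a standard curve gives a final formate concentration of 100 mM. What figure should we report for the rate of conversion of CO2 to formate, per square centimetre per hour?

Your catholyte ends up holding 100 mM × 50 mL, or 5.0 mmol of formate. Passing 30 mA for ten hours supplies 1080 C, enough for 5.6 mmol at two electrons each, so the charge covers it.

Could that carbon have come from the electrode? Deposition passes only 36 C, giving roughly 0.1 mmol of carbonate, about 2% of the product. Ethylene glycol would have to survive rinsing at about 140 µL and then be oxidised completely to formate at a cathode. The paper would have to give up 60 mg of carbon when it weighs roughly 10 mg. None is a credible main source. Bicarbonate does exchange carbon with dissolved CO2, but your gas replenishes that pool, so the net source remains CO2.

Once made, formate stays dissolved as a non-volatile anion. Some could cross to the anode, but Nafion largely excludes anions, and the charge balance leaves only 0.6 mmol for all losses and hydrogen together.

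Report 0.50 mmol cm⁻² h⁻¹ on a geometric-area basis, averaged over the ten hours. That equals 22 mg of CO2 per square centimetre per hour, at a Faradaic efficiency of about 89%.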